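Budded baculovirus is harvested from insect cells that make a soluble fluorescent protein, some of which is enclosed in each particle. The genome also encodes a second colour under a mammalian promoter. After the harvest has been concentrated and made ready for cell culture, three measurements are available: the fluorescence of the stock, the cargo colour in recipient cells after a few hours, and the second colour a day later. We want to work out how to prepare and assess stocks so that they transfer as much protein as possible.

Start with what generates each signal. Let m be the transducing units applied per cell and c the deliverable cargo per unit. Below saturation, next-day reporter expression depends on m, while early cargo signal above background, S, is roughly proportional to m × c. Stock fluorescence counts enclosed and released protein together.

Now suppose a step lets cargo escape but leaves genomes deliverable. It lowers c, yet titre and stock fluorescence scarcely change. Only S reveals the damage. The customary filtration of concentrated virus can produce just this selective loss of delivery, although envelope shearing remains an unproven explanation.

To isolate c, we must hold m fixed.

1. Split a stock and apply the handling step to one portion.
2. Spin serial dilutions of each onto N HEK293T cells per well at 600 × g for 30 minutes.
3. By flow cytometry at 24 hours, find the stock volume V, in mL, giving 10% reporter-positive cells. About 0.1N units were present in that volume, so the titre is T = 0.1N/V.
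4. Give fresh wells a volume mN/T of each portion, using the same non-saturating m. Read S at 4–8 hours and confirm equal reporter expression in parallel wells at 24 hours.

Because m cancels, the fraction of delivery retained is approximately S(treated)/S(untreated). No general loss factor or safe pore size is known, so any compulsory filtration needs this measurement.

It follows that the filter belongs before concentration, where it is compatible with good delivery, though perhaps not lossless. Clarify at 4,000 × g for 10 minutes, filter the dilute liquid through 0.45 µm PVDF, and pellet in sterile tubes at 80,000 × g for 90 minutes. Gently resuspend each 35 mL's worth in 1 mL of ice-cold sterile PBS, pH 7.4. Aliquot aseptically with no second filtration, culture a sample, and remake any contaminated batch.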